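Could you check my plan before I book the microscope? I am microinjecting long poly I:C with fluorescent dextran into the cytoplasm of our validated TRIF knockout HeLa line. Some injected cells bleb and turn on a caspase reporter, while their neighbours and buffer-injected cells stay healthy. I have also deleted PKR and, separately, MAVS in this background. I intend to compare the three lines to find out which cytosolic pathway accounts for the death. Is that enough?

Go ahead with your three-line comparison, and read it as a test of cytosolic sensing.

That reading can mislead in ordinary HeLa cells, where even injected long dsRNA needs acidified endosomes and TRIF for full, rapid killing. There, PKR stops translation, the caspase 8 inhibitor cFLIP decays, and an otherwise mild TLR3-type signal becomes lethal. All your lines lack TRIF, however, and TLR3 depends on that adaptor. The endosomal partner is already missing, so acidification blockers and combined stimulation would add little.

Inject the same dose into each line, with buffer controls in every session. Follow individual dextran-positive cells from 3 to 24 hours, excluding any that rupture on injection, and plot the cumulative fraction that become caspase-positive. In parallel dishes, stain G3BP1 and TIAR for stress granules, and check IRF-3 for nuclear entry.

If deleting PKR removes the granules and the death while deleting MAVS leaves both, attribute the killing to PKR, and confirm by restoring it. State the TRIF-deficient background when you report the result.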